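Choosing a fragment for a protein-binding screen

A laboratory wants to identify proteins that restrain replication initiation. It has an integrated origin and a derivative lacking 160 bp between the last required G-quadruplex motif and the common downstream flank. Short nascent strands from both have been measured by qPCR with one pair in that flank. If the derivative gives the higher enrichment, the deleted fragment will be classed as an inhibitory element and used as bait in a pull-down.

The choice of bait depends on a comparison that these data cannot settle. Deletion brings the amplicon 160 bp closer to the motifs, which can be enough to raise the signal about twofold despite the length of nascent strands. Removing inert DNA can therefore mimic removing an inhibitor.

Before the screen, remeasure at equal distances. Count downstream along the G-rich strand from the 3′ end of the last required G4. Choose a midpoint distance D, such as 330 bp, and centre an insert-specific amplicon D − L bp into the flank, where L is the motif-to-flank length. The derivative's amplicon thus moves 160 bp further along. Match within about 20 bp.

Calibrate each pair on the line's genomic DNA, normalise to a strong endogenous origin with allowance for copy number, and measure background about 5 kb away. Evidence for the effect's size is limited, so plot all usable pairs against distance in at least two clones each. Pursue the fragment if the derivative stays higher at several matched distances. Overlapping profiles give no support for an inhibitor, and shifted or broadened ones cannot be judged from one amplicon.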